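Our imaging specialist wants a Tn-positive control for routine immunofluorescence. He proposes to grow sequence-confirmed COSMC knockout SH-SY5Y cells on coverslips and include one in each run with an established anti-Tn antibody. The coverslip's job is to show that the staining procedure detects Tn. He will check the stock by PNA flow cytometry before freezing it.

This choice of cells is sound. The point a reviewer might raise is that SH-SY5Y goes on binding a little PNA after COSMC is disrupted, probably because some Core 1 is still produced. That would be a reason to target C1GALT1 if he needed a specimen with none.

His control only has to display Tn. Losing COSMC leaves plenty of that precursor exposed, and the antibody will find it whether or not a few other chains have been extended. More editing would not improve the answer to his question.

He can do the stock check as intended, with neuraminidase treatment and parental cells for comparison. Low staining throughout the knockout population is no reason to reject it. For imaging, he should fix the control in the same way as the samples and include the customary coverslip without primary antibody. The stock record should describe the cells as Tn-positive with Core 1 "strongly reduced."

The plan is approved, and he should proceed with the single knockout.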